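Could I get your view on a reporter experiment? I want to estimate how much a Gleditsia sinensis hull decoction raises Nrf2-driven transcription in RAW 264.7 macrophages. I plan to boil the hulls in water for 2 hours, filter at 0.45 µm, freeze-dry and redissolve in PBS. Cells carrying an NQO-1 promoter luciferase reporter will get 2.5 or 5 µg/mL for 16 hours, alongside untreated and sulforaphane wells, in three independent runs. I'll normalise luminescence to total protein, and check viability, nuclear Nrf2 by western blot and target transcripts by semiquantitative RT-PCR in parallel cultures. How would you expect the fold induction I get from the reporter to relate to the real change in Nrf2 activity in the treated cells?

From the macrophage's side, treatment begins with a small addition of PBS carrying a dilute plant extract. Gleditsia hulls are rich in saponins, so the first possible event is membrane damage, which could release luciferase or impair its synthesis. At 2.5–5 µg/mL of total extract, however, saponins are present at roughly low micromolar levels at most, and any serum will bind some of them. Distorting the result would require substantial injury, which is unlikely here and should show in the viability measurements. Protein normalisation will absorb modest differences in cell number.

Over the next minutes to hours, extract components may modify Keap1 directly or prompt the cell to make reactive oxygen species. Either route spares newly made Nrf2 from degradation, allowing it to enter the nucleus and drive the NQO-1 promoter. Oxidative stress would therefore produce real Nrf2 activity, correctly reported. It would matter to a claim about mechanism or benefit, but it does not compromise an estimate of how much transcription rises.

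By 16 hours, the cell may have strengthened its antioxidant defences, and nuclear Nrf2 may be past its peak. Ordinary firefly luciferase lasts a few hours in cells, so the signal mainly reflects transcription during the later part of the exposure. The extract remains present until harvest, and a brief wash and lysis leave little time for that accumulated enzyme to change.

The reporter's fold induction should therefore be a reasonable estimate of the change in Nrf2-driven transcription at this promoter, with no evident reason for a large systematic error. Any real induction should be accompanied by increased nuclear Nrf2 and target transcripts, and will probably be greater at 5 µg/mL. The fold values need not match exactly, because the promoter has some Nrf2-independent basal activity and the three readouts have different kinetics. The plan is suitable as it stands.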